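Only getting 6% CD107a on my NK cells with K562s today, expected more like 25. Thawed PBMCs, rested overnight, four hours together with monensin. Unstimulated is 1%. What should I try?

Try adding 100 U/mL IL-2 or 1 to 5 ng/mL IL-15 to the overnight rest, since thawed NK cells are often sluggish. First, though, check that anti-CD107a was present for all four hours, because staining only afterwards loses much of the signal.

If it was, I'd check these next:

1. Use mycoplasma-free K562s in log phase, over 90% viable, or thaw another vial.
2. Improve contact with 200,000 PBMCs and 100,000 to 200,000 K562s per round-bottom well, spun briefly. Add monensin after an hour.
3. Gate on live CD3-negative, CD56-positive cells without requiring CD16, which responders shed.

Include PMA/ionomycin and a known good donor, ideally fresh. If only your sample is low, suspect the donor or freeze. If both respond only to the drugs, suspect the K562s, and if nothing responds, the staining.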